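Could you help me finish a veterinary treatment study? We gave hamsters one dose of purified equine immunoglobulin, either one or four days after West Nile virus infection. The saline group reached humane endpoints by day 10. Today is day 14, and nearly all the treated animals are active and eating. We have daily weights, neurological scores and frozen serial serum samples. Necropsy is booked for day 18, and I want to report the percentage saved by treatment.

Your necropsy falls only 14 to 17 days after dosing, just as a suppressed infection could be coming back. A single antibody dose can hold off a neurotropic virus for two or three weeks without the host ever gaining control. Stopping then could count future deaths as rescues.

First, amend the animal protocol to allow about four months of observation, with continued scoring and humane endpoints. This matters most, because fatal relapse can occur beyond two months even with normal immunity.

Next, measure equine antibody in your sera, estimate its half-life, and compute the remaining fraction as 0.5^(days since dosing/half-life). Do not treat detectable antibody as reassurance, since virus can resurge with about half still circulating. Test brain, spinal cord and inoculation site by quantitative RT-PCR at the end, as healthy animals can retain viral RNA.

Report final survival separately for the two schedules, expecting the earlier to do better but testing that expectation. Experience differs between laboratories and comes largely from mice, so let your hamsters show whether late disease occurs here.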